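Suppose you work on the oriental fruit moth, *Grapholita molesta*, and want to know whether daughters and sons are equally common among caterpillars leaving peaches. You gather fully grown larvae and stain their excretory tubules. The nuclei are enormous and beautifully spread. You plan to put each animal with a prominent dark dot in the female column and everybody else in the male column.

You would expect those enormous nuclei to help, since the dot, called sex chromatin, consists of W chromosome copies. But it need not keep pace with the nucleus. In this moth it is obvious at the third instar, relatively small by the fifth, and in pieces in the adult. In a relative, *Lobesia botrana*, it can vanish from fifth-instar nuclei altogether. So your male column may collect daughters, however well you stain.

What should you do? Since your question concerns mature caterpillars, identify ovaries or testes while each one is open, or rear them and sex the pupae. When age is your choice, work around the third instar.

On slides, examine many nuclei and accept even a small dot if it appears consistently. We have only qualitative descriptions, from one population per species, so put independently sexed larvae of the same age beside yours. Unless those females reliably show the dot, call a blank undetermined. Then report a range for the female share, from positives over the total to positives plus undetermined over the total.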